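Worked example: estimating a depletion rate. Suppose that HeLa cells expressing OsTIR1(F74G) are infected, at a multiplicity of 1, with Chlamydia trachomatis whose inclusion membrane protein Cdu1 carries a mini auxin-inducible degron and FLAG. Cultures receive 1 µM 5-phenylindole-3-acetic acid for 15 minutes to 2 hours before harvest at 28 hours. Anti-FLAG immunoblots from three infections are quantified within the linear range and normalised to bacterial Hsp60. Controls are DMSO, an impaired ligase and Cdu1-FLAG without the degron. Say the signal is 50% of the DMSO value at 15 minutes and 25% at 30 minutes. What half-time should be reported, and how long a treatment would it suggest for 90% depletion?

Let's start with what the blot sees, which is FLAG on intact Cdu1 relative to bacterial load. Could the band fade without targeted degradation? Loss of bacteria is covered by Hsp60, and an unrelated effect of the compound would also appear with the impaired ligase or the degron-free protein. If there were no induced degradation, we would stay near 100%.

Could something hold the signal up? Cdu1 still inside the bacteria is beyond the host ligase's reach and would form a floor. That floor would need to approach 10% to upset our prediction badly. We go from 100 to 50 to 25, losing the same fraction in each interval, which is what we expect with no floor and no appreciable lag. Two points cannot exclude a small protected pool, but nothing here suggests one, and the later samples already test for it.

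So we report an apparent half-time of about 15 minutes, corresponding to a rate constant of 0.046 per minute. Reaching 10% takes 3.3 half-times, or about 50 minutes. In practice we would treat for an hour, expecting roughly 6% to remain, and confirm that on the same time course.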